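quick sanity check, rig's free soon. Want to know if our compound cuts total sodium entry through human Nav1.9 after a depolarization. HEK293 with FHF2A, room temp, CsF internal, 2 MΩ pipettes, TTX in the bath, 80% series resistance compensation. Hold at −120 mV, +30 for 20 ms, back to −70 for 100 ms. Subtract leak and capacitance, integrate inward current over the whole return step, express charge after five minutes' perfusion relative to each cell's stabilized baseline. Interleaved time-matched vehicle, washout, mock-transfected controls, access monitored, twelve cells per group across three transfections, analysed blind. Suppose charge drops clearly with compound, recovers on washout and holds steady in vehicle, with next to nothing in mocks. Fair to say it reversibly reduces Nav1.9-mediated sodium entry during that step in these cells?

The ingredient most likely to be doing a second job here is fluoride. Besides helping seals, it perturbs phosphatases and G protein signalling, and it can enlarge Nav1.9 currents and shift their gating negative during dialysis. That drift, or later rundown, could imitate a drug effect. However, you start from a stabilized baseline, and drift would not readily explain a fall that reverses on washout while time-matched vehicle stays flat. Fluoride may influence the size of the effect, but you aren't claiming the same potency in intact neurons.

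TTX should suppress the endogenous sensitive sodium channels in HEK293 cells while sparing Nav1.9 at usual concentrations, and caesium removes most potassium current. With next to nothing in mocks, another conductance is an unlikely source of the inward charge. FHF2A actively shapes inactivation, so the compound could work through it or its interaction with the channel. That would change the mechanism, but the result would still be less sodium entering through Nav1.9.

Subtraction deserves a thought because a small offset adds up over 100 ms, and the earliest tail overlaps the capacitive transient. Still, an artefact would have to follow compound application reversibly while escaping both your access monitoring and your mocks. Voltage error also looks small: assuming roughly 4 to 5 MΩ access, your compensation leaves about 1 mV per nanoamp.

Finally, a compound could shrink the tail's peak while slowing its decay, letting in more sodium overall. Integrating the whole return step captures both effects within that window. It does not count entry during the +30 mV pulse or after the 100 ms ends, and it cannot separate pore block from altered gating, but your wording claims none of those things.

Yes, with those results it is fair to say that the compound reversibly reduces Nav1.9-mediated sodium entry during that return step in these cells. I'm confident that the risk of being misled is low, so go ahead as planned.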